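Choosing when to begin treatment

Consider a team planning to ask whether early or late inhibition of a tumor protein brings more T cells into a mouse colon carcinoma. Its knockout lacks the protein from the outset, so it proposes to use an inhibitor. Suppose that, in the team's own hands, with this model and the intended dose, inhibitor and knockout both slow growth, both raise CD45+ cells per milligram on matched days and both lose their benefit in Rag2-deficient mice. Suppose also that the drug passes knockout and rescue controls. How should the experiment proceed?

An inhibitor can mislead when its resemblance to a knockout rests only on growth and target controls. In Lewis lung carcinoma, for example, acriflavine slows growth as Ago2 deletion does, but reduces infiltration instead of increasing it and does not share the deletion's reliance on adaptive immunity. Such results differ between laboratories, which is why investigators should check both properties in their own model.

This team has that evidence. At the relevant dose, its drug moves leukocytes in the same direction as deletion and likewise requires adaptive immunity. The ordinary timing experiment is therefore appropriate.

1. Choose the early and late start dates, the primary outcome and the humane endpoints in advance. Set group sizes from the variability of T cell counts in this model.

2. Implant wild-type cells into immunocompetent mice matched for age and sex. Randomize the animals to early drug, early vehicle, late drug or late vehicle.

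3. Give the validated dose by the same route and for the same length of time in both drug groups. Handle the vehicle groups identically.

4. Record body weight and tumor dimensions two or three times a week, with the measurer unaware of group identity. Estimate volume as length multiplied by width squared, divided by two.

5. Harvest each drug group alongside its vehicle group at a fixed interval after the first dose. Weigh and dissociate the tumors, count live CD45+ CD3+ cells with counting beads, and express the totals per milligram.

6. Calculate the change relative to vehicle for each start date. Compare those two changes directly, with a confidence interval, since older tumors may differ from younger ones even without treatment.

No further knockout or Rag2-deficient arms are needed to answer this question. The team should proceed with the inhibitor and report which schedule gives the larger gain in T cells.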